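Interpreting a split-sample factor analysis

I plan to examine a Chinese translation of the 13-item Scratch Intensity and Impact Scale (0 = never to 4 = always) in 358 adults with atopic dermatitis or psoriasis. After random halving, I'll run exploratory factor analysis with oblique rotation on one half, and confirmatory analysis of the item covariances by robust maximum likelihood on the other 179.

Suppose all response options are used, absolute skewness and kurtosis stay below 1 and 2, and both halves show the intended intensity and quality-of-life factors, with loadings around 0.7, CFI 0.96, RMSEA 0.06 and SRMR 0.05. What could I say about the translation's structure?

Your items are ordered categories, so it is fair to ask whether treating them as continuous could have shaped the result. Coarse scoring weakens correlations, and strongly skewed items can cluster by response distribution and create spurious factors. That becomes serious mainly with two to four categories or marked floor and ceiling effects. You have five categories, all used, with modest skewness and kurtosis, which suits robust maximum likelihood reasonably well. The likely effect is slightly understated loadings, far short of manufacturing two factors that match the intended item content. An ordinal analysis of polychoric correlations should tell much the same story.

You might also wonder whether 179 people are enough for confirmation. They could be too few with weak loadings or only two or three items per factor, but 13 items loading around 0.7 on two factors should give a stable solution. The RMSEA will have a fairly wide confidence interval, which you can report alongside the factor correlation.

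You could say that the Chinese translation shows the intended two-factor structure of scratching intensity and quality-of-life impact, identified in one random half and confirmed in the other, with substantial loadings and good fit (CFI 0.96, RMSEA 0.06, SRMR 0.05). That supports its structural validity in adults with atopic dermatitis or psoriasis like those you sampled. Equivalence of scores across languages or diagnoses is a separate claim that would need invariance testing.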